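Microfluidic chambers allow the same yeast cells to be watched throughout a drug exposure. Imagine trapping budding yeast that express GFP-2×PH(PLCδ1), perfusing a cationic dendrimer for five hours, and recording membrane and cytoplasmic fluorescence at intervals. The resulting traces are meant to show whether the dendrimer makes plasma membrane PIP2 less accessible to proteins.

Frequent imaging does not make a flat trace proof of inactivity. In conventional YPH499 cultures, a five-hour exposure to 5 mg/mL neomycin leaves this reporter at the membrane unless PIP2 is partly depleted. The same limitation should be anticipated, and checked, with a dendrimer under flow.

The design therefore needs six chambers. Three hold cells with inducible myristoylated p110α, which consumes PIP2, and three hold kinase-dead cells. Load from raffinose cultures, then perfuse medium with 2% galactose and either vehicle, dendrimer, or 5 mg/mL neomycin. Finish with propidium iodide, and calculate the labeled percentage with and without cells that stain.

A before-and-after comparison is insufficient, since inducing the kinase lowers labeling anyway. The proper reference is the same strain's vehicle chamber at the same time point.

Extra loss in living, depleted cells is compatible with reduced PIP2 availability, but whether it reflects competition for lipid or a leakier, weaker cell remains open. Retain a dendrimer that gives this response, and send it for binding and lipid measurements.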